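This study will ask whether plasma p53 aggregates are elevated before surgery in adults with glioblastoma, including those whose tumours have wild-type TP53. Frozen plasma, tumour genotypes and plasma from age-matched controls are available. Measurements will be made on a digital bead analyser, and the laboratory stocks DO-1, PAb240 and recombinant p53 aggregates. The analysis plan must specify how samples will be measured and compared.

The primary measurement will use DO-1 capture and biotinylated PAb240 detection, which targets an epitope exposed by unfolding. Recombinant aggregates will serve only as a reagent check. Selecting on their signal could favour DO-1 on both sides, which can put control plasma almost level with patient plasma. We accept roughly sixfold lower patient signal in return for much clearer separation.

Each reaction will use 20 µL plasma plus 80 µL diluent, with detector at 0.3 µg/mL and streptavidin-β-galactosidase at 150 pM. Cases and controls will share plates.

For calibration, we will activate 15 nm carboxylated silica particles with EDC and sulfo-NHS, then add 5 µL of each 1 mM PEG-spaced epitope peptide to 1 mL of 200 nM particles. Results will be reported as particle equivalents, noting that unfolded monomers may contribute.

Occasional high controls are expected and will be retained. Because this signal rises with either mutant or wild-type TP53, we will include both genotypes and compare each with controls by the area under the ROC curve, with confidence intervals.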